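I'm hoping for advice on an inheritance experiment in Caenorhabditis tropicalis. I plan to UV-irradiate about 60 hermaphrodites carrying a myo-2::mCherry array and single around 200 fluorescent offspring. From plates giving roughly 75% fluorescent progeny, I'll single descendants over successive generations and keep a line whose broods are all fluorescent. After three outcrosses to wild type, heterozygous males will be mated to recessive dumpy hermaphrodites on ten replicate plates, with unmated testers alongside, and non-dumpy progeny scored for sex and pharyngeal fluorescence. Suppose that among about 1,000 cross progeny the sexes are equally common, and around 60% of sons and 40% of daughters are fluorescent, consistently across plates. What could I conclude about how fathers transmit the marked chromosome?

I'll follow the marker from the irradiated germline onwards. If it remains a free array, it risks being lost at every division, leaving mosaic animals and dark offspring. That matters because a free array could also segregate away from the X in males. To fool this screen, though, it would have to give about 75% transmission, then essentially 100% over successive generations, then 50% overall from outcrossed fathers. That is just what an insertion does as it goes from heterozygous to homozygous and back, so I think an array is unlikely.

Next I picture the insertion in a spermatocyte. Its chromosome pairs with the unmarked homologue, while the lone X goes to one pole at the first division. Sperm receiving the X make daughters, and the others make sons. An X-linked insertion would therefore light up daughters only, so this one behaves as autosomal. Independent assortment would make half of each sex fluorescent.

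Could the marker's fate change between fertilisation and scoring? Carriers might die or fall silent, but either would lower the overall fluorescent fraction. Here I have roughly 300 marked and 200 unmarked sons, against 200 marked and 300 unmarked daughters. Producing that through survival would require opposite, neatly balanced effects in the two sexes. Self progeny could dilute the daughters, but they are dumpy and excluded, and they could not explain the excess of marked sons.

I would conclude that fathers transmit the marked autosome to about half their offspring overall, but that it does not assort independently of the X. It goes into sperm lacking the X about 60% of the time, while its homologue preferentially accompanies the X. This fits the known tendency in Caenorhabditis males for the longer homologue to segregate away from the X, although this one insertion does not by itself establish length as the cause.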